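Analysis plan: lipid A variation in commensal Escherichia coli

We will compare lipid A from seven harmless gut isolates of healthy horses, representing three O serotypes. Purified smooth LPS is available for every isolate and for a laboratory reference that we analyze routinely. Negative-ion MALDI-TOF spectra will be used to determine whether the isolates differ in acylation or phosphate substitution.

Release conditions will be set per isolate, with spare LPS and two days reserved. Members of one species can differ severalfold in the treatment they need, and partial release can give clean but unrepresentative spectra. Such resistance is sparsely documented, and serotype alone does not predict it.

1. Pilot portions, including the reference, will receive 1% acetic acid and 1% SDS at 100°C for one hour.
2. Equal treated and untreated loads will undergo SDS-PAGE with silver staining. A residual ladder weaker than tenfold-diluted untreated LPS will indicate roughly 90% cleavage or more.
3. Isolates that fail will be sampled hourly over four hours with both reagents at 2%, then at 4% if required. Each main sample will receive its mildest ladder-clearing treatment.
4. Every escalated result will be verified on independent LPS hydrolyzed in 1 M acetic acid at 100°C for 1.5 to 4 hours.
5. The reference will also undergo the stronger treatment to expose artificial losses of phosphate (80 Da), aminoarabinose (131 Da) or acyl chains.

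Conditions will be reported with each spectrum.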